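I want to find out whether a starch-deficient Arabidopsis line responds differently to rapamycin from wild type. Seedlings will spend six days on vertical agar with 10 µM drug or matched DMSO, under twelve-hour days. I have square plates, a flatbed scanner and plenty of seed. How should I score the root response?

Your exposure is long enough for a response to appear and subside, and looking only at its two ends would understate such an episode. In mice, a dye used to identify lung macrophages can turn up temporarily in dendritic cells, so first and last samples make it seem more selective than it is.

Here the overlooked episode would be slow growth, and your lines would seem less sensitive and more similar than they are.

Rapamycin at 10 µM can lose its effect on plates within two days, possibly through precipitation, so avoid relying on total length. Mark tips at transfer and every 24 hours, scan at the end, and trace each segment. Divide each day's treated mean by that line's control mean for that day. Plot these ratios, and compare both lines over the same early days, before either returns towards 1.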